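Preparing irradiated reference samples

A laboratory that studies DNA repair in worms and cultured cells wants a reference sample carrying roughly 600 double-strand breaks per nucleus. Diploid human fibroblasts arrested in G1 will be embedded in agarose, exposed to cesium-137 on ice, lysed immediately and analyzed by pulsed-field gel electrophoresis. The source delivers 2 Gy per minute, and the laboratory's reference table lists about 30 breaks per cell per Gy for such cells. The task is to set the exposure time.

A hasty answer borrowed from worm cytology would triple the calculated dose and put about three times too many breaks into this sample. That adjustment belongs to experiments whose target is a number of RAD-51 foci. One hour after irradiation, wild-type C. elegans mid-pachytene nuclei gain only about 0.7 foci per Gy, although standard yields predict two or more breaks. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51. Laboratories do not all agree on the shortfall, so anyone counting worm foci should check it with a dose series.

Here the target is physical breakage, and the yield applies to the cell type being irradiated. Cold and immediate lysis leave almost no opportunity for repair, and the gel detects fragments whether or not a repair protein would have bound them. The ordinary calculation is appropriate.

1. Divide the target by the yield. A target of 600 breaks at 30 breaks per Gy requires 20 Gy.

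2. Divide the dose by the dose rate. At 2 Gy per minute, the exposure lasts 10 minutes. Confirm that the rate is current and applies to the sample position and holder.

3. Chill the plugs beforehand and keep them on ice throughout, because rejoining begins quickly in warm cells.

4. Handle an unirradiated plug identically to reveal any breakage caused by preparation.

5. Transfer both plugs straight into cold lysis solution, complete the digestion, and run them on the same gel with size standards.

6. Measure the fraction of DNA that leaves each well, subtract the control value, and confirm that an independent preparation behaves similarly.

Label the reference as 20 Gy, nominally 600 breaks per nucleus, since the tabulated yield is itself approximate.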